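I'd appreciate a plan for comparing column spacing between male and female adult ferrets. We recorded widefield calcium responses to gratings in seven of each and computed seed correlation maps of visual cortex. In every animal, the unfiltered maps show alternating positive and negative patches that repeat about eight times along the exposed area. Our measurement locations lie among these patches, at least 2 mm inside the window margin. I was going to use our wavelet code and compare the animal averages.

Alternating patches arise because columns with similar tuning respond together, while the columns between them prefer other stimuli. The distance from one positive patch to the next is the spacing that a wavelet fit measures.

That fit can mislead when a map is broadly correlated and has no clear repeats, because the edge of the analyzed region may then set the wavelength. Your maps show about eight cycles before any filtering, and you measure well inside the margin. The pattern is there to drive the fit, so go ahead as planned.

Fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps. Choose a search range that comfortably brackets the visible distance between positive patches, and keep the settings the same for both sexes. Average the best local wavelengths to get one value per ferret. Compare the two groups of seven with Welch's t test, and report each mean along with the difference in column spacing and its confidence interval.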